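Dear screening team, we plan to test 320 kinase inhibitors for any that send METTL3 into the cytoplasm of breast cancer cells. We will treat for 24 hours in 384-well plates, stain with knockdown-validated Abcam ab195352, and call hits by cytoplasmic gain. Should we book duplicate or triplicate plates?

Before you book, notice that every hit depends on recognising a protein after it changes surroundings, where new neighbours may shield the recognition site. Nanoparticle chemists meet this when even a tight-binding protein leaves ligands unoccupied, probably because adjacent polymer chains bury them. If cytoplasmic partners shield your epitope, active compounds will score as inactive in every replicate.

That explanation is unproven, but ab195352 does largely miss cytoplasmic METTL3 in immunofluorescence, despite its good nuclear staining, knockdown validation and detection of both pools on blots. Please switch to Proteintech 15073-1-AP and book a pilot, using 5 mM aspirin plus 3 mM nicotinamide for 24 hours as the positive control. Confirm the shift by fractionation and with tagged METTL3, and we will set replication from the pilot's variability.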